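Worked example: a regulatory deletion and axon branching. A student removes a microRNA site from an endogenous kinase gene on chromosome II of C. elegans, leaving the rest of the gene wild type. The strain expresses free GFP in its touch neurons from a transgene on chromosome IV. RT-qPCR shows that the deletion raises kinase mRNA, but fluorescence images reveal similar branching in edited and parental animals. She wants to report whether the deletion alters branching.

The ordinary comparison of mutant and parent answers her question. Fluorescent strains need extra care when the fluorophore is fused to the protein being derepressed, because a slightly impaired fusion can accumulate without causing a phenotype. In that case, the edit must also be made and scored in an untagged background. Her GFP, however, is a separate protein that merely outlines the neurons, and the kinase is native. She should compare branch counts in age-matched animals, give the difference with its uncertainty, and report no detectable change under the conditions tested.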